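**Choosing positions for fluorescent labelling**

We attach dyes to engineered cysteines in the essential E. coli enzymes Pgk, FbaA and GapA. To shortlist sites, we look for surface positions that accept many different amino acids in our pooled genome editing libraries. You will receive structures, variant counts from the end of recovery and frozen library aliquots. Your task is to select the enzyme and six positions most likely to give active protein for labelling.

Most people start by sorting positions by the number of substitutions already detected. That favours whichever enzyme's defective variants take longest to vanish, and can send inactive proteins into purification.

1. Revive each library overnight and take a baseline sample, so that later losses can be measured.
2. Grow triplicates for about 15 generations to clear lingering defective variants. Stay at or below OD600 0.5, and total log2(final OD/starting OD) over passages.
3. Carry about 1,000 edited cells per variant at each transfer, so that good candidates are not lost accidentally.
4. Sequence generations 5, 10 and 15 at equivalent depth and graph the share of edits with fewer than about ten reads. Use a single endpoint where all three graphs are nearly level. Timing is known for few genes, so grow longer if one keeps rising.
5. Rank surface positions by the fraction of designed substitutions remaining then, requiring cysteine among them.
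6. Skip cysteine variants whose frequencies keep falling, and assay your six choices individually, since survivors can still be impaired.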